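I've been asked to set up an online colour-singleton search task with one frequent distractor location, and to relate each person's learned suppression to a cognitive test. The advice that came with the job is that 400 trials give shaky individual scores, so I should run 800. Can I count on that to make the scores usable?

No. Lengthening is the first thing to try, but nobody can yet promise that it helps here. What I can count on is the group effect.

I'll pilot 800 trials, including distractor-absent ones, and estimate split-half reliability with and without bivariate outliers, since a few people can supply most of it. If √(suppression reliability × test reliability) is below any correlation I could detect, I'll keep working on the task. If reliability is adequate, I'll launch, reporting the correlation both raw and adjusted for capture (rare-location minus absent response time) from separate trials.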